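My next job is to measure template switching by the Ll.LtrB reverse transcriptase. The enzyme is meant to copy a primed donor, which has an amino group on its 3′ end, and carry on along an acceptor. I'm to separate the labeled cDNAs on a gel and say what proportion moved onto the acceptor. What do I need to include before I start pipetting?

I can't identify the product by size alone. This enzyme can hop onto a second donor in spite of the amino group, producing cDNA near the expected length with no acceptor in it. That much is known, though how common those molecules are is not.

So I'll run enzyme and primed donor both with and without acceptor, side by side. If the acceptor-free lane has next to nothing at the switched length, I'll quantify normally. If it has appreciable signal, I'll sequence the complete reaction's band or state that acceptor switching is at most the measured value.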